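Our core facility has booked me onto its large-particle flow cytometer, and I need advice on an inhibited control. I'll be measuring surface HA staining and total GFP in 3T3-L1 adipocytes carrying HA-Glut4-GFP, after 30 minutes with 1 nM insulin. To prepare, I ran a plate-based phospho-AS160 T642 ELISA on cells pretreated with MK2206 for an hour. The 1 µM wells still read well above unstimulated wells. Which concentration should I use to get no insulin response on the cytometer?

Use your first session to find out, because 1 µM may already be enough. An ELISA reports the same phosphate as a blot, and plenty can linger after Glut4 has stopped responding. Driving those wells down to baseline would probably mean overdosing.

After two hours without serum, treat paired samples with vehicle or a half-log MK2206 series spanning 0.01–10 µM. Keep your timings and stimulate one sample of each pair. Stain without permeabilization, gate on intact, single, GFP-positive cells, and calculate HA/GFP after background subtraction.

For each pair, subtract the unstimulated ratio from the stimulated one, then divide by the vehicle pair's difference. Your control is the smallest dose that stays under a prespecified limit, such as 0.10, across three experiments.

Alongside it, run cells expressing modest, near-native amounts of Akt2-W80A. This mutant resists MK2206, so it should recover the full response at your dose and behave normally in vehicle. That recovery establishes specificity.

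The disconnect has not appeared in every lab, so overlay your ELISA and cytometry curves to see whether you have it.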